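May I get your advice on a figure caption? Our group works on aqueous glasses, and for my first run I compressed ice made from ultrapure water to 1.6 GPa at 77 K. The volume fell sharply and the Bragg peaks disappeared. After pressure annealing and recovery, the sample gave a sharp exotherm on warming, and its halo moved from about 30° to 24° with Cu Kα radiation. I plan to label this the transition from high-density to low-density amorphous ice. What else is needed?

An exotherm and a halo shift can come either from conversion between two glasses or from a solute-dominated glass relaxing as it becomes mobile. That ambiguity arises when there is enough solute to govern the glass transition. In such solutions, one checks whether the dense state retains a separate, lower transition.

Your sample is ultrapure water, so there is no solute to produce that imitation. The usual assignment is appropriate, and you need no concentration series to support this caption.

Go ahead and label it the transition from high-density to low-density amorphous ice. Show both diffraction patterns beside the calorimeter trace. Give the pressure and annealing history, the heating rate, the exotherm's onset, and the integrated heat, since the onset depends on preparation and scan speed. As usual, confirm that the warmed sample has no appreciable Bragg peaks, so that crystallization does not account for the heat.

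If you later add solute, bear in mind that laboratories disagree about where water-like behavior ends, and check that boundary for your own preparation.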